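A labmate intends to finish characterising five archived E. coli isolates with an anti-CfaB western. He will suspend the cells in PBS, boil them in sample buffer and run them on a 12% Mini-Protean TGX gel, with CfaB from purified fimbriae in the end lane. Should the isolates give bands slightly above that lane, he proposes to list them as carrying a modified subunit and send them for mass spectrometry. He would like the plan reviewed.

The rule for calling a modified subunit needs to change. On these gels, CfaB in E. coli whole-cell lysate consistently runs above CfaB from purified fimbriae, across diverse enterotoxigenic isolates. The responsible component is unknown, but purified CfaB itself moves to about the native position when mixed into lysate. His rule would therefore flag ordinary CfaB.

He should revise the blot as follows.

1. Choose an E. coli strain that lacks CfaB, so that no native protein can be confused with the added standard.

2. Prepare its lysate in the same PBS and at the same cell density as the five isolates. This deserves the most care, because the match accounts for the shift whether it comes from cell material, buffer or load.

3. Make two standards with equal amounts of purified CfaB, starting at 500 ng per lane. Put one in the negative lysate and the other in buffer alone.

4. Reserve some negative lysate without added protein to show the antibody's background bands.

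5. Combine each sample 1:1 with 2x Laemmli buffer, boil as planned and load equal volumes. Nine lanes hold the ladder, pure standard, mixed standard, five isolates and negative lysate.

6. Transfer and probe as usual, then judge each isolate against the mixed standard.

He should expect the pure standard to run lowest, with the mixture and the isolates' CfaB at about the same height above it. That pattern gives no reason to propose a modification. Real extra mass, such as an uncleaved signal peptide, survives this comparison, so a band still displaced from the mixture would merit a look at processing or antibody specificity.

He should include the mixture on the first gel, list the isolates that align with it as having CfaB of the expected mobility, and drop mass spectrometry for those isolates.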